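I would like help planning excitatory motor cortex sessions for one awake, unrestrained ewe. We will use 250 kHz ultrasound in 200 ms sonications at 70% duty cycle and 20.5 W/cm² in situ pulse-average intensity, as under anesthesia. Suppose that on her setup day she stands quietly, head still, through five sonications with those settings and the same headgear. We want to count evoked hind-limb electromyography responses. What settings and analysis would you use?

Keep 20.5 W/cm². The intensity has to come down when an awake ewe shakes her head or moves suddenly during brief test sonications, as most do at this level. A sizable minority tolerate it, however, and five quiet sonications with your exact settings put her in that group. The lower dose that suits most sheep is no ceiling for her.

Set the free-water pulse-average intensity to about 80 W/cm², since 80 × 0.256 is approximately 20.5. Keep the pulsing and headgear as they were on the setup day. Record from both hind limbs, and randomize on-target, off-target and no-ultrasound sessions. Define your response window and amplitude criterion beforehand, then apply them identically to every condition.

Allow plenty of trials, because contralateral responses typically appear in fewer than one in ten. Score them from the electrical trace, as this stimulation does not produce visible leg movement, and exclude sudden jerks from the response count. Observe her as you would in any awake session, and go ahead at the planned intensity.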